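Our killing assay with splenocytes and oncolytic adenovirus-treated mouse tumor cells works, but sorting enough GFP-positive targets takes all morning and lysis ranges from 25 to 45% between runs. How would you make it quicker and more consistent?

I'd drop the sort, which probably adds variability by stressing the targets. It may also discard good ones, since mouse cells can express E1A without turning green.

- Titrate infection from about 100 PFU per cell, checking E1A by Western blot if your virus retains it, then keep the dose, virus lot, cell density and timing fixed.
- Label targets with CellTrace Violet and plate 10,000 per well with splenocytes at 10:1, 30:1 and 100:1.
- Read with a viability dye and counting beads, counting all live violet targets regardless of GFP. Compare surviving counts with infected targets alone, and run mock-treated targets in parallel.
- Use one pooled, frozen splenocyte batch, rested overnight, as a reference in every run, because effectors are the other likely source of variation.

Run it once beside your sorted version before switching. If you need pure GFP-positive targets, sort the day before and let them recover.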